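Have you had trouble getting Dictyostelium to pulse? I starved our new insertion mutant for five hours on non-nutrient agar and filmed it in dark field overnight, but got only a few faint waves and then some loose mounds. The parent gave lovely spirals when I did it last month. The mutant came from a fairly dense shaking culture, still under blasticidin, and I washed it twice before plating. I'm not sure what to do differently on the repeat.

My first suspect is the culture. Dense Dictyostelium cultures, especially under selection, often develop poorly, and last month's parent isn't a matched control, so I wouldn't call this a phenotype yet. These are the possibilities in the order I'd address them.

1. The cells were overgrown or stressed. Grow both strains without blasticidin for two days, keeping them below 4 million per mL, and harvest at about 2 million. The insertion should be stable without selection. Thaw fresh cells if they've been growing for over a month.
2. The plating density or moisture was off. Wash twice in cold development buffer and plate about 500,000 cells per square centimeter on 1.5% agar in the same buffer. Let them settle for 15 minutes, remove the liquid and dry until just the shine goes. Both flooded and dried-out lawns give poor waves.
3. The recording conditions interfered. Hold the plate at 22°C in a humid chamber with dim, shuttered light. Start filming by three hours, with a frame every 30 seconds, since you could have missed early waves, and continue to 24 hours to catch a delay.
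4. The mutant really has a signaling or adhesion defect. Faint waves followed by loose mounds would fit that too.

The quickest way to separate these is to develop parent and mutant side by side, with duplicate plates left in the incubator. If only the filmed plates fail, blame the microscope conditions. If both strains fail everywhere, look at the cultures, buffer and agar. If only the mutant fails on two or three separate days, it's probably real.

In that case, shake cells in buffer at 20 million per mL and, after an hour's starvation, give 50 nM cAMP pulses every six minutes for four to five hours before plating. Rescue suggests trouble generating the signal, while no rescue points toward the response or later development. Confirm it in an independent mutant before attributing it to the insertion.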